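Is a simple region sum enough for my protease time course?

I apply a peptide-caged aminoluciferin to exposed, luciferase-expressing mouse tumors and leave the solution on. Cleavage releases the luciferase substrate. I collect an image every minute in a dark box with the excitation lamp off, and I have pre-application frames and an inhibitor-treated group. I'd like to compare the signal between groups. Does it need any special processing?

A region sum is fine. Extra processing matters with quenched fluorescent probes left on tissue, whose intact form glows under excitation and may need its own spectral component. Your lamp is off, and the caged substrate makes essentially no light until cleaved, so that contribution is absent.

Sum photon flux over consistently drawn tumor regions, subtract the pre-application background, and plot against time. Compare those curves with the inhibitor group, keeping dose and timing matched. Check that luciferase expression is comparable between groups, since it also affects brightness.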